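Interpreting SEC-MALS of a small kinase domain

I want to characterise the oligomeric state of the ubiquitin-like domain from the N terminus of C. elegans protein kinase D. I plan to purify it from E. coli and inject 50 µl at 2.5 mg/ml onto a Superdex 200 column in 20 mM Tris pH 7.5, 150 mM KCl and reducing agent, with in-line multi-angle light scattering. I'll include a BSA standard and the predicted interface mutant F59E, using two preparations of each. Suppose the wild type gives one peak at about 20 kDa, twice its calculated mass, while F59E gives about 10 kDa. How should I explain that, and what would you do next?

Light scattering measures mass independently of shape or retention on the resin. Tris and KCl are unlikely to force association, the reducing agent argues against a disulfide link, and a calibration error would affect both proteins alike. F59E could also be monomeric through unfolding, which is less likely for a surface substitution and is easily checked by circular dichroism.

The loading concentration matters much more. You inject about 250 µM protein, giving roughly 25 µM at the peak, depending on column size. A dissociation constant near 1 µM would give almost the full dimer mass there, yet leave roughly 90% monomeric at 50 nM, a plausible cellular concentration. Such an affinity is quite ordinary for a small domain, so one peak cannot establish a permanent dimer.

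I would conclude that the domain homodimerises at micromolar concentrations through a surface involving F59, and may well be largely monomeric at cytosolic levels. Next, measure the dissociation constant by fluorescence anisotropy, titrating unlabelled domain into a trace of labelled protein, with F59E as the control. Light scattering will probably lose sensitivity before you dilute far enough. Compare that affinity with endogenous abundance, remembering that membrane recruitment could concentrate the full-length kinase enough to trigger dimerisation.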